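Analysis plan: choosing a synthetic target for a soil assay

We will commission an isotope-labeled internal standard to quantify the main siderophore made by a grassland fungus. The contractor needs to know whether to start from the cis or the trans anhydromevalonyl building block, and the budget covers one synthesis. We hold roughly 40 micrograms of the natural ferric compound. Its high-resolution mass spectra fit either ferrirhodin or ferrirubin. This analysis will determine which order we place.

The order depends on side-chain geometry, which we will read from MS/MS of the iron-free ligand. The two ferric complexes fragment too similarly for a library match to justify the purchase.

1. Remove the iron. This is the step on which the distinction depends. Heat an aqueous aliquot with excess 8-hydroxyquinoline for 30 minutes at 60 °C, wash five times with chloroform, and desalt the retained aqueous phase on C18. Hold the remaining sample back, as these are milligram-scale conditions.

2. Verify the precursor. In positive electrospray, confirm a decrease of 52.91 Da and select [M+H]⁺ at m/z 958.47. Do not select a metal adduct.

3. Acquire spectra. Start at about 35% normalized collision energy in the ion trap, then confirm that the pattern persists at higher and lower settings. Measure fragments at a resolving power near 100,000.

4. Test for trans. Require a rich spectrum with a clear 828.399, likely more than half the height of the base peak. This marks loss of internal hydroxyornithine (130.074 Da) with all three acyl groups still attached. Look also for acylhydroxyornithine loss at 716.35 and weaker losses involving serine at 759.39 and 629.31.

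5. Test for cis. Require a sparse spectrum dominated by consecutive 112.052 Da acyl losses, at 846.42, 734.37 and 622.32, with little loss of hydroxyornithine or serine.

6. Examine any peak at 828. The cis ligand gives a minor 828.410 through loss of acyl plus water (130.063 Da). Distinguish the two by subtracting fragment from precursor, which tolerates calibration error better than absolute mass does. At unit resolution, rely on intensity and companion fragments.

7. Decide. Order the building block that matches a clear pattern, recording the geometry as assigned by MS/MS. The rule has a narrow evidence base, has no known mechanism, and is untested on mixed cis/trans molecules. An intermediate pattern will postpone the order until authentic standards have been run.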